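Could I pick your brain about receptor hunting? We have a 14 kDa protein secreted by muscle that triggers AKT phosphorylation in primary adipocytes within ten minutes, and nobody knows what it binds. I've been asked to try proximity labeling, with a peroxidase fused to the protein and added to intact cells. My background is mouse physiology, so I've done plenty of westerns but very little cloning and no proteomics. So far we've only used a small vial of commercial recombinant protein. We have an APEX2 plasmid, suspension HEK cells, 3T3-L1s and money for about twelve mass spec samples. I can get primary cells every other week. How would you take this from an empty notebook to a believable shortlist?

I'd use HRP instead of APEX2, since it is more active at the cell surface and acquires heme during secretion. Skip cloning by ordering two expression plasmids with a signal peptide, His tag and flexible linker, one for HRP at each end of your protein. A bulky enzyme can mask a binding site, perhaps even with a linker, and you don't yet know which end matters. Order unfused ligand and HRP too, express everything in HEK cells, and nickel-purify.

First, titrate both fusions and free HRP at matched molarity on cold differentiated 3T3-L1s, wash, and blot for retained His tag. Choose a fusion whose binding rises with dose above free HRP, and confirm that it triggers phospho-AKT at molar doses similar to the commercial protein. If the 3T3-L1s respond, use those and save primaries for validation. If both fusions are inactive but unfused ligand works, try lightly biotinylated ligand with streptavidin-HRP.

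Bind 10 to 100 nM fusion for an hour on ice, wash briefly, then label for one minute with 100 µM biotin-xx-phenol (membrane-impermeant) and 1 mM peroxide. Quench with ascorbate, Trolox and azide, keeping azide out of earlier steps. Optimize by streptavidin blot until 100-fold excess ligand reduces labeling.

Agree on bead processing with your proteomics core, then submit four independent replicates each of fusion, fusion plus competitor, and HRP alone. Shortlist surface proteins enriched over both controls.

These are neighbors, so knock down the top five to ten and look for loss of your ligand's AKT response with insulin's preserved, then test direct binding. Meanwhile, pertussis toxin and an insulin/IGF1 receptor inhibitor offer cheap clues to receptor class.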